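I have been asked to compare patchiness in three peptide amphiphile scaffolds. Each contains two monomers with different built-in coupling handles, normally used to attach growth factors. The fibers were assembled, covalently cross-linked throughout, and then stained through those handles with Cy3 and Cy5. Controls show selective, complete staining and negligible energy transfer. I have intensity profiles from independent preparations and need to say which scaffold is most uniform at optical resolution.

Could the colors have influenced where the monomers ended up? They can when dye conjugates take part in assembly, and then I would want reversed labels plus dye-free evidence before ranking. Here, though, cross-linking locked the arrangement before any fluorophore arrived, and the handles belong to the real scaffold. The stain simply reports an existing pattern. I will calculate zero-shift normalized cross-correlation for each fiber, compare scaffold means against the variation between preparations, and rank those that separate clearly. One dye assignment is enough for this job.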